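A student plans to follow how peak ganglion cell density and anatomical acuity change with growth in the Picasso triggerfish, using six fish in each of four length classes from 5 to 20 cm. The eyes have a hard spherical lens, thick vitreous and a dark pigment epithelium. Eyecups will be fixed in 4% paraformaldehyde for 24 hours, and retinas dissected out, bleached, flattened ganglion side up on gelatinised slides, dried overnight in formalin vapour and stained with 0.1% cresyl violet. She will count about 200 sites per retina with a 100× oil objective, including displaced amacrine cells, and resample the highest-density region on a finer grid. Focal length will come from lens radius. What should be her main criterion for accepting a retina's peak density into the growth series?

Shrinkage is the obvious candidate, because lost area inflates density. However, a retina dried onto gelatin is anchored and loses mainly thickness, with distortion concentrated at the margins and cuts. Acuity also scales with the square root of density, so even an assumed 5% loss of area raises it by less than 3%. Lens radius should matter far more over a fourfold range of body length.

Sampling is not the weak point either. A coarse grid could miss a narrow peak, but the finer resampling addresses that. Including displaced amacrine cells makes acuity an upper estimate, and their proportion may change with growth, but rejecting individual retinas cannot correct this.

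The preparation steps are harder to balance. Too little bleaching leaves pigment obscuring cells, while too much weakens the tissue and its staining. Gentle cleaning leaves vitreous that can exclude the stain, while vigorous cleaning can strip the ganglion cell layer directly beneath it. With thick vitreous and dark pigment, neither can be assumed to go well everywhere. A pale or stripped patch over the true peak would move the apparent maximum elsewhere and lower it, even in an otherwise handsome mount.

Drying has a similar cost. It helps where cells form a single sheet, by bringing them into one focal plane, but where they are stacked it presses them together until they may be inseparable even at 100×. Stacking is most likely at the peak, and small fish typically have smaller, more tightly packed cells. Undercounting could therefore be worst in the youngest class, flattening a real decline in density and exaggerating the gain in acuity. This is only a risk, but a finer grid would not remove it, and a low sampling error would not reveal it.

With fairly high confidence, the main criterion should be that the peak region is intact and evenly stained, with cells individually countable through the full depth of the layer and density visibly falling away into readable tissue around it. She should try this on a retina from the smallest class before processing the rest, and record exclusions by length class so that selective loss of the densest retinas is apparent.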